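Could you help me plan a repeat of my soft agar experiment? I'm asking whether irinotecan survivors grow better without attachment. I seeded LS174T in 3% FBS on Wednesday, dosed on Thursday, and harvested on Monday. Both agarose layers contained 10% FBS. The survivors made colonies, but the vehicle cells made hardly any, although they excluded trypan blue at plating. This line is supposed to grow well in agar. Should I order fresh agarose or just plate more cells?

Before changing either, test the five days your cells spent in 3% FBS. That alone may leave healthy LS174T almost unable to form colonies, and 10% in the layers cannot be relied on to reverse it. Your survivors' growth also suggests that the gel is fine.

Next Wednesday, seed four flasks, with vehicle and irinotecan arms in each of 3% and 10% FBS. If you can manage only three, omit the drug at 10%. Don't give just one member of a pair a recovery period. Collect them all the same way into full serum, keep the enlarged survivors, and plate triplicates at equal viable counts.

After about two weeks, compare the two vehicle arms. Colonies from 10% alone point to suppression during preculture. The effect is not well characterized, so this direct check matters. If both fail, revisit viability, the gel and your stock.

Express results as colonies per viable cell plated, and report irinotecan minus vehicle for each serum. If survivors outgrow only the 3% vehicle, limit your claim to that condition, because the drug may be maintaining or restoring the line's usual ability. An advantage in both sera would justify a wider claim.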